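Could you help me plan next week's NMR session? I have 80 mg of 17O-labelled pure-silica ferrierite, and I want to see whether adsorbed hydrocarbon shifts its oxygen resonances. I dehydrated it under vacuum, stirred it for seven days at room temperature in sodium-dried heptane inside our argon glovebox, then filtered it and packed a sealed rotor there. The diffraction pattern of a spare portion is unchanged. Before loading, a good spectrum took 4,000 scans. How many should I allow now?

Plan on about 4,000 scans again, provided the rotor holds the same mass of zeolite.

A week of stirring would threaten the label if the liquid were water. Even hydrophobic pure-silica frameworks swap oxygen with liquid water at room temperature, and diffraction can look unchanged afterwards. Your powder, however, was dehydrated and handled in dry heptane under argon. Heptane contains no oxygen, so there was no reservoir to exchange with, and you can use the original enrichment.

First, work out the mass of zeolite in the rotor, subtracting the retained heptane. If it is lower than before, multiply the scan count by the square of the old mass divided by the new mass.

Next, use the same field, spinning rate, short flip angle and shift reference as before. Check that the recycle delay is still adequate, because guest molecules can alter relaxation.

Then overlay the loaded and empty spectra and compare positions and line shapes. If overlap hides the changes, add a triple-quantum MAS experiment. Reproducible differences can be interpreted as effects of loading.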